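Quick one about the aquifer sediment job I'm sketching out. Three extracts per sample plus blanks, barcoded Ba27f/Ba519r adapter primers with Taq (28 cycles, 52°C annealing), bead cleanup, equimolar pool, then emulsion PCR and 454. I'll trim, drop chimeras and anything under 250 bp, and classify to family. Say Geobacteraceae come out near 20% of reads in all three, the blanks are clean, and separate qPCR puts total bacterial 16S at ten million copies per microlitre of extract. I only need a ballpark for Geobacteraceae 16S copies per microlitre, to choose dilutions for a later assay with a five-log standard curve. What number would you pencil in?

Twenty percent of ten million is two million, so I'm asking whether any step could separate read share from gene share enough to spoil a dilution choice. From the middle of a five-log curve, that would take an error well beyond tenfold.

Uneven recovery is the main candidate. Extraction bias drops out because the target is copies in the extract, as does operon number because both measurements count genes. The primers are broad bacterial ones, and annealing at 52°C tolerates minor mismatches. Barcoded adapter tails and 28 cycles with Taq can skew ratios, but Geobacteraceae 16S has no extreme GC content that would single it out. Bead cleanup and emulsion PCR select by length, yet these inserts are all roughly 500 bases. Homopolymer errors, trimming and chimera removal lose some reads, while 250 bases is generally enough for family assignment. Agreement among extracts doesn't exclude a shared bias, but I'd roughly expect twofold, perhaps threefold. The true share also cannot be more than five times higher than 20%.

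The other input is the qPCR total. Humic material carried over from sediment could suppress it, and its primers may cover a slightly different set of bacteria. Still, ten million copies per microlitre is a strong signal, all three extracts amplified, and the blanks are clean. Even a severalfold error would leave the later assay within range.

I'd pencil in 2 × 10⁶ Geobacteraceae 16S copies per microlitre of extract, with a rough range of 7 × 10⁵ to 6 × 10⁶. For a curve spanning 10² to 10⁷ copies per reaction and 1 µl of template, I'd run 1:100 and 1:1,000 dilutions, expecting about 20,000 and 2,000 copies. Both sit comfortably on the curve and will dilute any inhibitors.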